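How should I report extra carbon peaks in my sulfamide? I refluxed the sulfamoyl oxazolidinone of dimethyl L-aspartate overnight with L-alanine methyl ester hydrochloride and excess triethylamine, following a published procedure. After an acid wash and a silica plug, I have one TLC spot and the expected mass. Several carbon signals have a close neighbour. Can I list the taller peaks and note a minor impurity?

That report could pass off two diastereomers as one compound. Long heating with base can invert the α-centres, probably by reversible deprotonation, even under published conditions. The isomers share a mass and will probably survive your cleanup together.

See whether the pairs belong to α, β and carbonyl carbons, then integrate resolved methoxy or NH proton signals in crude and purified material. Confirm the assignment by spiking with product made from D-alanine ester.

If it is a mixture, remake it with heat and base kept apart. Heat the aspartate ester hydrochloride, 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride and no base for 24 hours at 60 °C to reflux, trapping acidic gases. Evaporate, stir with ether for an hour, filter and concentrate. Ice-cool this sulfamoyl chloride, 0.14 M in dichloromethane, with 1.1 equivalents of alanine ester hydrochloride. Add triethylamine last (about 2.1 equivalents neutralizes all the acid). After 30 minutes at room temperature, wash with acid and brine, then chromatograph. Evidence on this scrambling is limited, so measure the new ratio too.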